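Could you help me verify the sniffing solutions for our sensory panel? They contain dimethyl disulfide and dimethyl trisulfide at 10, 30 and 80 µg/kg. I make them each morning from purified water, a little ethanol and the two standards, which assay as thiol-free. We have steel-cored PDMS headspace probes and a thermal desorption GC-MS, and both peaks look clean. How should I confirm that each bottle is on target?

Your probes will do this job. Steel-cored samplers become a concern when a sample contains methanethiol, because they can miss it and may give inflated polysulfide peaks, possibly through oxidation on the metal. That would call for a thin film paired with a glass-jacketed stir bar. Your solutions are freshly made from thiol-free ingredients, so there is no thiol to lose or convert. For stable sulfides, a PDMS probe is adequate and often more repeatable.

1. Condition the probes as the manufacturer directs, and run a blank of your water and ethanol.
2. Prepare calibrants from 5 to 100 µg/kg using independent stocks. Match the ethanol content to the panel solutions, since it affects partitioning into the headspace.
3. Weigh 3 g from each bottle into three separate 20 mL vials, add equal amounts of internal standard, and seal promptly.
4. Expose each probe above the liquid for 120 minutes at 40 °C, always at the same height.
5. Desorb splitless at 50 mL/min. A reasonable starting program is 30 °C for 1.5 minutes, then 100 °C/min to 240 °C, held for five minutes.
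6. Collect on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, transferring splitless to a 60 m wax column.
7. Plot the ratio of analyte area to internal standard area against concentration, and read each bottle from that line. With slope S and the standard deviation σ of the lowest calibrant's response, the detection limit is 3σ/S and the quantitation limit is 10σ/S.

Experience with these samplers varies between laboratories, so check accuracy and repeatability with a separately prepared 10 µg/kg control. If it passes, take the results at face value and compare each bottle's mean with your panel's tolerance.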